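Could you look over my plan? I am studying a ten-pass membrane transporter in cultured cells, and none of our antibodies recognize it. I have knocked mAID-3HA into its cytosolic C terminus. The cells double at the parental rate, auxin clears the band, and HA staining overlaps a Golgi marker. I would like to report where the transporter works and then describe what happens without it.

Calling this a Golgi transporter now could name the wrong organelle. The degron may strand most molecules there while a small, correctly delivered pool sustains growth.

Make a second knock-in carrying only 3HA, with the same guide, homology arms, linker, untranslated region and parental cells. Stain both lines together, without auxin, against compartment markers including endoplasmic reticulum and Golgi. Take the location from the small tag, provisionally if they disagree. How often they disagree is unknown. A misplaced fusion can still serve for depletion if untreated cells behave normally, degradation is efficient and a degron-free copy rescues.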